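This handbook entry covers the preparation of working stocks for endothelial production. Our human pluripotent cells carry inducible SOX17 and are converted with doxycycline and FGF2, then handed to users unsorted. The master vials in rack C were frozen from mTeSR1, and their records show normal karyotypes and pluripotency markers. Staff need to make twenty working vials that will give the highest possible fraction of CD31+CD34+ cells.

1. Thaw into mTeSR1 with overnight Y-27632, so cells recover in familiar conditions.
2. Switch to albumin-free E8, because staying in mTeSR1 may sacrifice about 30 points of purity that extra FGF2 will not restore.
3. Passage several times before freezing or inducing. Start with three, since the minimum is unknown.
4. Retain an mTeSR1 culture, induce both identically and count CD31+CD34+ cells on one harvest day. This check matters because the advantage is documented in only one line.
5. Bank the E8 culture once confirmed, so every user starts with adapted cells.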